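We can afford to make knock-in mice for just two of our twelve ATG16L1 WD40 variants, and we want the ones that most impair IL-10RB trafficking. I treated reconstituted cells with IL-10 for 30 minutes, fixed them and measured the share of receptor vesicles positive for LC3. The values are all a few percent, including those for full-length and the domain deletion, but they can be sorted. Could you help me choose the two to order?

Your full-length and deletion controls look alike, so that ranking is probably noise. After IL-10 alone, the receptor seems to meet LC3 too briefly to score. Before ordering mice, repeat with bafilomycin A1 pretreatment, trying 75–100 nM for one to two hours and retaining it during stimulation. It uncovers this overlap, despite inhibiting certain other WD40-dependent events. Once the controls separate, shortlist variants with reproducibly low (variant − deletion)/(full-length − deletion). Sensitivity to mild defects is unproven, so treat close scores as ties.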